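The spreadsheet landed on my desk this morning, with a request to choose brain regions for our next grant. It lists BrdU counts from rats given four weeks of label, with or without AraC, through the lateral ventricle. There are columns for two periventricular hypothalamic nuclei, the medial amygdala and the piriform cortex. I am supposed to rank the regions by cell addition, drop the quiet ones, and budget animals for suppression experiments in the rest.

If I sort these columns, I may just be ranking drug exposure. BrdU delivered into a rat's ventricle labels mainly periventricular progenitors, apparently even after a month, so low amygdala or piriform counts would not justify dropping either region. AraC seems similarly restricted, which means I can't borrow a hypothalamic effect size to budget for lateral targets. The support for this is qualitative, with no known distance limit, so we need our own measurement.

I will mark both lateral regions as undetermined and request a preliminary cohort. Its pumps will contain AraC or vehicle, and all rats will get intraperitoneal BrdU daily during infusion, at the lowest reliable, well-tolerated dose within 50–200 mg/kg. Vehicle counts will give me a relative ranking.

For the budget, I need each region's own knockdown, 1 − (mean AraC count ÷ mean vehicle count), and its variability. A lateral region that responds along with the hypothalamus can be costed from those figures. If only the hypothalamus responds, I must fund local infusion and its validation, or choose other targets. If nothing responds, I check delivery and dose first.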